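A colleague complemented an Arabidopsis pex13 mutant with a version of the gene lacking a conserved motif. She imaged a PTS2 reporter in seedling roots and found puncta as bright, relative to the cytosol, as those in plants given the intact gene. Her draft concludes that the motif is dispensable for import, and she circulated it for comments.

The images support only "no defect detected at native PEX7 levels." A surplus of this reusable carrier could maintain delivery even if recycling were failing. She should knock PEX7 down to matched, immunoblot-verified levels in both lines, choosing a level at which the intact gene still supports import. The precedent is from yeast, so plants need their own titration. Reduced PTS2 import in the mutant, with a PTS1 reporter unaffected, would reveal a requirement. She should also fractionate undepleted seedlings, since extra PEX7 in the mutant's organelle pellet would suggest trapping.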